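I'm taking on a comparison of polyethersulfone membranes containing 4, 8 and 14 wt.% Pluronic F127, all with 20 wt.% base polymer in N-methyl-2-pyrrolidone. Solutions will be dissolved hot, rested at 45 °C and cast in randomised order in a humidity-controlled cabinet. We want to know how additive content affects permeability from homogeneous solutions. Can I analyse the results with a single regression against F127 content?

People would first ask about humidity drifting between castings, but the cabinet and random order take care of that.

What bothers me is giving one warm treatment to a whole concentration series. In blends that unmix on heating, adding more of a component can lower the temperature at which they split. A common resting temperature may then leave the low end mixed and the high end separated.

The related polymer polyphenylsulfone does this with F127 in the same solvent. At 20 wt.%, with 10–15 wt.% additive, it is two-phase from 20 °C to around 200 °C. I can't assume those limits for polyethersulfone, but I have reason to check. If my richest solution separates, the regression would credit additive content with an effect partly due to casting from two phases. I can't predict which way that would bend the slope.

For polyphenylsulfone, the answer is to chill to about −16 °C and return only to room temperature, giving a clear liquid that is slow to demix. I'll therefore compare sealed aliquots of each composition at 45 °C, at room temperature, in the refrigerator, and after a night at −16 °C followed by a few hours on the bench.

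If only cold treatment clears the richest one, I'll add that cycle after all heating, time how long clarity lasts, and cast within that time using unheated tools. Only sheets cast from clear, smoothly flowing solutions will enter the regression.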